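A second test offers little protection against a fault that it shares with the first.

Cell biologists time protein export by releasing a fluorescent cargo from an anchor. Long starvation can delay this reporter while other assays show normal transport, perhaps by slowing release. Trying further cargoes on the same anchor cannot establish a general defect.

Taxonomists assign freshwater bacteria to genera using trees built from aligned sequences. A few misaligned bases can give the wrong genus, and changing tree programs won't reveal it, because each reads the same alignment. Both checks change something while keeping the doubtful part.

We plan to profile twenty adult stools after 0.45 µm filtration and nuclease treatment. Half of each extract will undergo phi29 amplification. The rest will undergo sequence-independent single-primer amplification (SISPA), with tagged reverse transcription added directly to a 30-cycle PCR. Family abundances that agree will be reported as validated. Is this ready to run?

This plan changes the polymerase but keeps random priming, its equivalent of the anchor or alignment. Phi29 favours the small single-stranded genomes of Microviridae. SISPA probably favours them too, since double-stranded genomes stay closed during reverse transcription. The two biases need only point the same way for an inflated figure to pass.

The plan needs revising. Microviridae can dominate direct SISPA as much as phi29 libraries, despite the missing second-strand step, so agreement cannot exclude an artifact. Not every lab sees this, and we must test our own workflow.

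1. Set aside some extract before either amplification.
2. Quantify the leading Microviridae and double-stranded phages in it by qPCR.
3. Compare their copy ratios with length-corrected read ratios, and call a share validated only if this comparison supports it.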